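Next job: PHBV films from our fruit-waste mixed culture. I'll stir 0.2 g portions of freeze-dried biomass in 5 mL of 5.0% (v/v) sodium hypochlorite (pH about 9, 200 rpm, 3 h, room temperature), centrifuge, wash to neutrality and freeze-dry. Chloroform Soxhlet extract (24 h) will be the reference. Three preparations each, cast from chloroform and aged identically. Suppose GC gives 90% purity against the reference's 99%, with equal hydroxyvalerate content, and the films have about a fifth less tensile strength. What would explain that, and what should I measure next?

Let's compare what the two routes collect. Chloroform dissolves the polymer and leaves most of the cell behind, whereas hypochlorite digests the cell and leaves the polymer with whatever resists digestion. Equal hydroxyvalerate content and identical ageing largely remove composition and storage as explanations.

First, we have roughly ten times as much non-polymer material in the hypochlorite product. Cell debris, minerals and fruit residues carry little load and can start cracks, while lipids can soften the film. Around 10% of poorly bonded material could readily cost a fifth of the strength. We do need to know whether it reaches the film, since filtering the casting solution would remove much of it and make the powder's purity misleading.

Second, hypochlorite can cut PHBV chains, and GC cannot see this because we convert the polymer to monomer derivatives before analysis. Some shortening is plausible, although three hours at room temperature and pH 9 is fairly mild. Strength also levels off at high molecular weight. A modest fall from several hundred thousand would do little, while a fall towards roughly 100,000 or below, or a large short-chain tail, could explain the loss. We don't yet know how much margin our starting polymer has.

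Our leading explanation for unfiltered films is therefore residual biomass, with chain scission a possible contributor that purity alone cannot exclude. We should next measure both molecular weight distributions by size-exclusion chromatography. Alongside that, we dissolve some hypochlorite product, filter it, reprecipitate it in cold methanol, recheck its purity and recast it at matched thickness, treating the reference likewise. Recovered strength implicates the residues and calls for better clean-up. Persistent weakness with shorter chains calls for briefer or more dilute digestion. Fracture-surface microscopy would show whether cracks start at inclusions, and DSC would show whether either change has altered crystallinity.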